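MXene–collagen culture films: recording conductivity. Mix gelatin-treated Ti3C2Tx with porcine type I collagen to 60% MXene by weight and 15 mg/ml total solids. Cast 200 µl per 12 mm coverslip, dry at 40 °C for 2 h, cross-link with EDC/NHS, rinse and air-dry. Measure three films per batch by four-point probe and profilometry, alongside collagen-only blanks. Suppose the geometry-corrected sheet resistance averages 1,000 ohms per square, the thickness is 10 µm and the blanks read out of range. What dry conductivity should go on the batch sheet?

Conductivity is the reciprocal of sheet resistance multiplied by thickness, so the question is whether both inputs describe the finished film.

The cross-linking bath does more than form amide bonds. Water swells the collagen, enters between flakes and allows some oxidation of Ti3C2Tx, while EDC and buffer ions can adsorb to the negatively charged surfaces. These changes could raise the resistance between flakes appreciably. However, the measurement follows cross-linking, rinsing and drying, so any such loss is already included. It would matter only if the number were presented as the conductivity of untreated material.

Residual salts and moisture could also carry ionic current. To distort the result, that pathway would need a sheet resistance within about an order of magnitude of 1,000 ohms per square. This is implausible in a rinsed, dry film, and the out-of-range blanks show that the matrix and coverslip contribute negligibly.

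Rinsing could remove material, but thickness is measured afterwards and agrees with the recipe. Each coverslip receives 3 mg of solids over 1.13 cm², which gives roughly 12 µm at an estimated density of 2.2 g/cm³. The measured 10 µm is therefore reasonable.

The calculation is 1/(1,000 Ω × 0.0010 cm), with no further geometric factor because that correction has already been applied. The batch sheet should read 1 S/cm (100 S/m), described as the dry, in-plane conductivity after cross-linking.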